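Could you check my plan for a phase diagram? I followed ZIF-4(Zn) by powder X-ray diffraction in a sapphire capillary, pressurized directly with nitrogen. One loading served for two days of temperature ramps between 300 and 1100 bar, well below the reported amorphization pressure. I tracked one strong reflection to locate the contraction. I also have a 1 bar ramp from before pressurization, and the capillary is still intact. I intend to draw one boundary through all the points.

Leave the initial ramp out of that fit. Nitrogen enters the pores and can change the powder lastingly within hours, far below amorphization pressures. The transition can move by tens of kelvin and much of the mass can stop switching, so your line could join two different materials.

First, rerun the exposed capillary at 1 bar, scanning well above the original transition temperature. Collect full patterns on both sides of the transition, since one reflection cannot account for the whole sample. Refine the mass fractions of any dense polymorph and of framework that never transforms. The active share is f = 1 − w(dense) − w(untransformed). Compare it with fresh powder.

Next, expose fresh portions for increasing times until their ambient transition and phase fractions stop changing. Set aside ramps collected before that plateau. Fit the remaining pressurized points alone, and plot the recovered 1 bar value separately, because gas probably escapes on venting.

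Label the boundary as belonging to nitrogen-exposed ZIF-4. The evidence for this behavior is narrow, so let your exposure series establish its size.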